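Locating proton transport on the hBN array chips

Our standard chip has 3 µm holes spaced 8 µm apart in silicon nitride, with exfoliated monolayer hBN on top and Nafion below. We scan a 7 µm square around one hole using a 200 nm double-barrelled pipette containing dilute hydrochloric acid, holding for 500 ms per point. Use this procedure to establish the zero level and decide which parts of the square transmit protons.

Do not assign zero from the chip layout alone. Crystal over solid nitride can carry real current where a wrinkle forms a passage to a hole. Pooling such points raises the zero level, and deleting them as leaks loses part of the answer.

1. Verify the thickness across the square. A thicker terrace can be dark simply because protons cannot cross it.
2. Collect AFM height and adhesion maps once the Nafion is on, as applying it makes new wrinkles. Mark ridges a few nanometres in height and tens in width.
3. Extend those maps over the surrounding ring of holes. A ridge clipping one corner of your square may reach Nafion next door.
4. Average each trace from 400 to 500 ms to avoid the initial transient. Compare barrel-to-barrel currents at active and quiet points to rule out differences in wetting.
5. Align the current and AFM maps, and follow every supported signal along its ridge. This is the decisive step. A continuous path to any hole supports transport under the wrinkle, whereas a signal without one needs checking for damage or leakage. Expect lines about as broad as the meniscus.
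6. Set zero using only flat supported points well clear of ridges and rims. These lack a path to the polymer and should read roughly 10 fA.
7. Make five log-current histograms: flat supported, wrinkled supported, wrinkled suspended, rim and featureless suspended. Pooling would bury the small populations. Suspended wrinkles may carry several times the featureless current without being defective, since strain appears to ease crossing.
8. Measure both controls. Exposed Nafion should give a far greater current, showing that the circuit works, and thick hBN should give none, showing that nothing bypasses the crystal.

Your chip may have no active supported lines. They have seldom been documented, their reach is unknown, and water inside the passage is an inference. Save the overlay with any such assignment.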